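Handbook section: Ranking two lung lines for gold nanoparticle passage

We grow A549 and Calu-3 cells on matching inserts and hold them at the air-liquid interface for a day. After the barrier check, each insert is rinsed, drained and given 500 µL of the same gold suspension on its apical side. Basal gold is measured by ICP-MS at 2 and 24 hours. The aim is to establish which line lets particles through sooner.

1. Confirm how the dose is applied. Aerosols land in liquid the cells have built up, whose depth can differ severalfold between lines, so a deeper layer can mimic slower transport. Here, both lines are rinsed and covered with 500 µL, which matches starting concentration and travel distance. No depth measurement is needed.
2. Divide basal gold by applied gold at each timepoint, because this puts all inserts on a common scale.
3. Compare the lines as usual, excluding inserts that failed the barrier check, since leaks inflate passage.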